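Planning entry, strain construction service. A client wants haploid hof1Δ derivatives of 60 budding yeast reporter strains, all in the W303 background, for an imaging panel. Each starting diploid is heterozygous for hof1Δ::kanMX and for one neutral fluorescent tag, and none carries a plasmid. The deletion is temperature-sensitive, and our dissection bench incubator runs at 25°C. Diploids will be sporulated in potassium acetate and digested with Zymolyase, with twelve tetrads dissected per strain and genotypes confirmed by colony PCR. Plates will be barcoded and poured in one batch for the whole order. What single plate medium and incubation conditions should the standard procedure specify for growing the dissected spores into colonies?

The usual dissection recipe, rich YPD agar for two or three days at 30°C, suits robust spores that can germinate and divide rapidly without harm. Your 25°C incubator takes care of the known temperature sensitivity. What remains is whether a permissive temperature is enough for a single hof1Δ spore in this particular background.

Hof1 helps coordinate the contractile ring with septum formation, and cells lacking it depend more heavily on compensatory wall construction to finish dividing. Standard W303 carries a defective SSD1 allele, which weakens cell wall integrity and can aggravate such defects. An established culture tolerates some failed divisions, but a spore can be lost through just one or two. Rapid growth on rich medium could therefore cost you mutant colonies even at 25°C, or favour suppressed survivors that would mislead an imaging panel. PCR would confirm the deletion in those survivors without revealing the problem.

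Synthetic complete medium generally gives somewhat slower growth, which should put less strain on faulty septation. It supports ordinary germination and covers the W303 auxotrophies, including adenine, whose shortage causes fluorescent red pigment. The cost is a day or two, which is small against repeating 60 dissections from one batch of plates. Sorbitol would add an osmotic stress without clearly correcting the division defect, so I would leave it out.

The rest looks sound. There is no plasmid to maintain, and G418 is unnecessary because you genotype afterwards and benefit from seeing all four spores. Twelve tetrads should give about twelve tagged deletion spores per strain if the loci are unlinked, which is ample provided they survive.

Specify synthetic complete agar with 2% glucose, without G418, incubated at 25°C for five to seven days so that small mutant colonies can appear. Poor hof1Δ recovery on YPD is a risk inferred from the biology, and I am moderately confident that this medium is the safer choice for the whole order.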